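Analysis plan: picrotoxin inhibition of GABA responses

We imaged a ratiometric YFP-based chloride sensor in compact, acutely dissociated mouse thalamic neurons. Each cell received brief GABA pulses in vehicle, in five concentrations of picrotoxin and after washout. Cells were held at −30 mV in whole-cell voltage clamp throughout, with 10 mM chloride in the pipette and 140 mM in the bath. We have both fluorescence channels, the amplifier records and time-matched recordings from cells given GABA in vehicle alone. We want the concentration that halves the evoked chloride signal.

A chloride channel blocker can complicate this measurement when membrane potential is free to move. If the drug depolarizes the neuron, more chloride can enter through unblocked routes, raising the baseline or masking inhibition. That possibility calls for a repeat in low external chloride and a separate voltage measurement. Here, the amplifier holds these compact cells at the same potential with and without picrotoxin, so the drug cannot depolarize them. We will use a standard concentration-response analysis, with no added experiments.

1. Apply the usual recording criteria, excluding cells with a lost seal, unstable access resistance or focus drift. Make these decisions before examining drug effects.
2. Subtract background from each fluorescence channel and calculate the somatic ratio. Convert it to chloride with the sensor calibration, because the ratio need not be linear in concentration.
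3. For each GABA pulse, average the preceding ten seconds to obtain a baseline. Subtract this from the peak to obtain the response amplitude.
4. Average the responses recorded after each picrotoxin concentration has reached a steady effect. Divide by the same cell's initial response in vehicle.
5. Correct for rundown by dividing by the mean fraction remaining at the corresponding time in the vehicle-only cells. Report recovery after washout separately.
6. Fit each cell with f = 1/[1 + (c/IC50)^h], where f is the fraction remaining, c is the picrotoxin concentration and h is the Hill coefficient. Inspect the residuals, and flag any fit whose midpoint lies outside the tested range.
7. Average log IC50 within each animal, then calculate the mean and 95% confidence interval across animals. Convert these back to concentrations.

We will report the result as the IC50 for the evoked chloride signal, stating the GABA concentration, pulse duration and holding potential. A smaller response will be read as inhibition of GABA-gated chloride entry.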